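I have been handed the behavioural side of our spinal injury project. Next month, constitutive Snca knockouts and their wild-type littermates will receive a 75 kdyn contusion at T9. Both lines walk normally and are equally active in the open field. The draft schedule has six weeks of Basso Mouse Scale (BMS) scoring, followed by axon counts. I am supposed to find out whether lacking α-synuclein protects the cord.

These knockouts could lag by roughly two BMS points despite sparing more axons, probably because injury exposes weak dopamine drive. Normal activity cannot exclude that. On days 7 and 14, I'll score both genotypes, inject the D1/D5 agonist SKF-81297 (1 mg/kg intraperitoneally), and rescore blind 15 minutes later, alongside vehicle groups. A temporary gain only in knockouts, without extra movement time, would suggest surviving but underdriven circuits. The evidence is thin, so I'll pilot the dose. My recovery curve will use drug-free scores, and I'll judge protection from histology.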